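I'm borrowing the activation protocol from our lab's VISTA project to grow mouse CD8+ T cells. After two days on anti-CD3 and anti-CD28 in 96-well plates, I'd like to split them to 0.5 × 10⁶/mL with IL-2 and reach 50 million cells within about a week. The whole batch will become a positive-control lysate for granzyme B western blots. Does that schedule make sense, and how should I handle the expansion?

Yes, that schedule suits your purpose. A split like this matters when the experiment relies on the cells' own VISTA, which disappears from the surface of activated mouse CD8+ cells within a day below roughly 3 × 10⁶/mL in 96-well plates. Your batch only has to supply granzyme B for a blot, so give it room to grow.

1. On day two, take the cells off the stimulus, count them, and reseed at 0.5 × 10⁶/mL in complete medium with your normal IL-2 dose.

2. Count daily and split back to 0.5–1 × 10⁶/mL with fresh medium and IL-2, moving into flasks as the volume rises.

3. Harvest around day six or seven, while viability is high, and wash in cold PBS to remove serum.

4. Lyse on ice with protease inhibitors, clear by centrifugation, and measure the protein concentration.

5. Check one aliquot for the granzyme B band and freeze the others at −80 °C.

Proceed with routine splitting.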